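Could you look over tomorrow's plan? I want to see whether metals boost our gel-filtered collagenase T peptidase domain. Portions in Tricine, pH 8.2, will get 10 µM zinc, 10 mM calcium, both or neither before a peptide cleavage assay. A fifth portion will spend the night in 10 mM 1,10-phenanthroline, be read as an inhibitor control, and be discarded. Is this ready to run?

Zinc precipitation at alkaline pH needn't trouble you, since Tricine binds zinc and keeps this small amount dissolved.

A chelator and added metals in one plan made me ask whether you are counting on undoing a treatment. That goes wrong when removing a component leaves the protein unable to use it again. Overnight phenanthroline can do this to your domain, whereas EDTA-treated enzyme rebounds a few-fold from its residual activity with zinc plus calcium. Labs differ on this, so check it if you ever attempt a rescue.

For that damage to mislead you, though, the enzyme receiving metals must have met the chelator. Yours never does, because the phenanthroline portion is read once and thrown away. Run the four metal conditions and the inhibitor control as written.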